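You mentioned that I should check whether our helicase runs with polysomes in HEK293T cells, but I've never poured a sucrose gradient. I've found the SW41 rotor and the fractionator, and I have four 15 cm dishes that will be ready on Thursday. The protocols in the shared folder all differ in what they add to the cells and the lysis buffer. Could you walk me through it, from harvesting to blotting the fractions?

I'd use cycloheximide alone, at 100 µg/ml in the medium, PBS, lysis buffer and gradients, to hold ribosomes on mRNA. Skip versions with emetine or a long, high-dose pretreatment, which can stress cells and may release your helicase even though the ribosomes stay put.

On Wednesday, make 10% and 50% sucrose in RNase-free 20 mM Tris pH 7.5, 100 mM KCl, 5 mM MgCl2 and 1 mM DTT. Layer 5.5 ml light over 5.5 ml heavy, seal, lay horizontally for three hours, then refrigerate upright. Pour a spare for practising fractionation.

Harvest at 70% confluence, since crowded cells lose polysomes. Add cycloheximide for five minutes at 37°C, rinse gently with ice-cold PBS, scrape and pellet. Lyse each pair of dishes for ten minutes on ice in 800 µl of that buffer without sucrose, plus 1% Triton X-100, RNase inhibitor and EDTA-free protease inhibitors. Clear at 16,000 g for ten minutes at 4°C, pool and save 5% as input.

Load about 10 A260 units per gradient, including one sample given 30 mM EDTA to dissociate ribosomes. Balance, attach all six buckets and spin at 36,000 rpm for two hours at 4°C. Collect twelve fractions while recording A254.

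Precipitate with 10% TCA, wash twice with cold acetone and blot equal proportions for your helicase, RPS6 and GAPDH. A polysome-associated helicase should follow RPS6 into heavy fractions and shift lighter with EDTA. If it stays on top, try mild formaldehyde crosslinking before lysis, as helicases often bind transiently.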